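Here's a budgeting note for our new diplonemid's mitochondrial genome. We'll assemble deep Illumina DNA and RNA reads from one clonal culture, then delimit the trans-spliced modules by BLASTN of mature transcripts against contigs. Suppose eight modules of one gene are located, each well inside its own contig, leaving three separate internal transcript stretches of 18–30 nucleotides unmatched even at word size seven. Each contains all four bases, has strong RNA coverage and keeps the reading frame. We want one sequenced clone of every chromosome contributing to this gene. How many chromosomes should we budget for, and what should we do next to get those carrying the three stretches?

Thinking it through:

The easy count is eight located modules plus three missing ones, giving eleven chromosomes. But a failed BLASTN search only tells me that the RNA doesn't closely resemble the assembled DNA. Its template could still be in those contigs.

Strong coverage and an intact frame make transcript misassembly unlikely, and a clonal culture largely removes strain differences. Diplonemids append uridines between modules, but that alone cannot produce stretches containing all four bases. Truncated contigs are a poor explanation because the known modules sit well inside them. Three separate tiny modules remain possible, though with deep DNA coverage I would expect an unedited sequence of 18 to 30 nucleotides to turn up, given a permissive E-value.

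Diplonemid mitochondria also carry out densely clustered A-to-I and C-to-U editing. Changes every few bases would destroy every seven-base seed while leaving all four bases in the transcript. If such a cluster lay at the end of a module, the alignment would stop early, and the edited end would look like a separate missing piece. Its template would then be immediately beside a match I already have. That explains the gaps without any additional chromosomes.

I can test this without new sequencing by laying each stretch against the DNA just beyond the aligned ends of its two neighbouring modules, treating A and G as equivalent and likewise C and T. With the original letters restored, the differences should run consistently from genomic A to RNA G and from genomic C to RNA T. Partly edited precursor reads extending into the flank would confirm the placement.

I would budget for eight chromosomes, since the three stretches are probably edited ends of modules already found. I'd do the flank alignments next and then clone those eight, searching the raw DNA reads for another chromosome only if a stretch remains unplaced.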